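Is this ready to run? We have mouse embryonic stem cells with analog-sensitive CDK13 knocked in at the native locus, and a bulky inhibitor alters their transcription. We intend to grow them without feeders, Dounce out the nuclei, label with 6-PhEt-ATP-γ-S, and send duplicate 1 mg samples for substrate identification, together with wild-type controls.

One step is being taken on trust: that an allele good for removing activity also supplies enough activity to trace. A cell may depend on an enzyme that deposits very little label after isolation, whether from low abundance or from targets being modified beforehand.

The related kinase CDK12 can fall short in this way, for reasons not yet resolved. For your CDK13 it is only a suspicion, but the cost would be a map missing many real substrates.

So run a blot first. Alkylate labeled knock-in and wild-type aliquots with p-nitrobenzyl mesylate and probe for thiophosphate ester. If the specific signal is strong and a pilot recovers known substrates, proceed. Otherwise, inhibitor response notwithstanding, the line needs strengthening. Express additional tagged CDK13-AS in it, confirm the increase and its binding to cyclin K, and look for clearly improved labeling before sending samples.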